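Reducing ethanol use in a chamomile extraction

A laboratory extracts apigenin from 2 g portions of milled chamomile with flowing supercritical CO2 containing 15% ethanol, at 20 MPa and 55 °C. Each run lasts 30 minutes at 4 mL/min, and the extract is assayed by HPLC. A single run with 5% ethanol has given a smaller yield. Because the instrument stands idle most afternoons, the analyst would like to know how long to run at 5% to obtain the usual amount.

No such run time may exist. Extrapolating from one yield assumes that ethanol changes only the speed of extraction, but a weaker fluid can also lower the plateau. Alternatively, it may keep extracting after the stronger fluid has finished, and nearly catch up. Published results are mixed, so test the material in hand.

Collect timed fractions at both ethanol levels for at least 60 minutes, and quantify them against standards. Plot cumulative yield per gram, Y, against F = flow × time / plant mass. Do not scale each curve to its endpoint, which conceals differences in height. Fit Y = A × (1 − exp(−kF)) with a separate plateau A and rate constant k for each condition, sharing A only if the curves converge.

Relative yield equals the equal-time yield ratio multiplied by the weaker condition's gain from extra time. If its curve has flattened, doubling the run adds about a tenth, so half the usual yield becomes only 55%. If it is still rising, measure the gain from its late fractions. To check a low plateau, re-extract the residue with 15% ethanol and look for fresh apigenin.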